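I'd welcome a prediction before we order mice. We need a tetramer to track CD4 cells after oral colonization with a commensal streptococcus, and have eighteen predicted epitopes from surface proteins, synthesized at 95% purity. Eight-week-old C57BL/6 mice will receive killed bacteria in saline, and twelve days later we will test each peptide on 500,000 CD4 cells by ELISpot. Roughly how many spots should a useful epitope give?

That depends on how much of the total response any one well gets to see. After exposure to a large mixture of antigens, the responding cells are probably spread over many specificities, and even a healthy total can leave very few for each.

Your mixture is the streptococcus, and each well asks about just one of its peptides. A frequency of one in 100,000, for illustration, means five spots. A strongly dominant epitope may show up, but a useful one can be indistinguishable from background, even when its tetramer would find cells in colonized mice. How much sensitivity is lost isn't known, and you could end up abandoning all eighteen for no good reason.

Use the peptides as the immunogen and the killed bacteria for recall. The rare cells will then be numerous before you test natural processing. Prime with two pools of nine, giving 100 µg of each peptide subcutaneously with 25 µg LPS in incomplete Freund's adjuvant. On day 12, recall with subpools of three and, separately, with killed bacteria, titrating around 10⁸. Immunize fresh mice with the promising subpools, remembering that bacterial wells can't distinguish pool members. Advance a candidate only if its peptide and bacterial IFN-γ responses, minus no-antigen counts, both exceed those in mice given adjuvant alone.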